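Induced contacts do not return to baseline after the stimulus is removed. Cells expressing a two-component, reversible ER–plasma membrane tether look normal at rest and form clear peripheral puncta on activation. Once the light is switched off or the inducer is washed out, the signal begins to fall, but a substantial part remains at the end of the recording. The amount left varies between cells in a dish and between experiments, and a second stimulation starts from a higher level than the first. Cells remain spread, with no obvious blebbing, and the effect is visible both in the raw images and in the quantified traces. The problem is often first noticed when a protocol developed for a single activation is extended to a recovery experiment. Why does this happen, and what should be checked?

The likeliest cause is excess tether. Once many tethers hold two membranes together, any pair that separates can readily rebind, so even weak off-state affinity can sustain a contact. Long stimulation adds to this by enlarging contacts, while differences in expression explain the variability.

Plot the residual signal against each cell's prestimulus brightness. If brighter cells recover less, use two- to fourfold less DNA and the shortest effective stimulus. If that fails, try a lower-affinity pair.

The next possibility is that the stimulus has not really ended. Unfiltered brightfield, GFP excitation and room light can activate blue-light switches, while partial medium changes leave inducer behind. Use red illumination, or at least five complete washes. A cytosolic version of the recruited partner is the most useful control: if it also stays on the membrane, suspect continued activation, whereas prompt release points to the contacts themselves.

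Check both components for long rigid spacers, such as EAAAR repeats. These make contacts grow larger, dissolve more slowly and level off further above baseline, possibly because greater reach engages more tethers. Try a shorter spacer at matched expression, bearing in mind that narrow gaps can exclude STIM1 and Kv2.1.

The recording may also be too short. iLID contacts generally halve in minutes, CRY2 takes tens of minutes to clear, and abscisic acid systems can take hours. If the trace is still falling, record for about five half-times and fit with a free plateau before calling the remainder persistent.

Include unstimulated cells to reveal drift and bleaching, and time the second stimulus from the measured recovery. Keep normalising to the original baseline, because resetting it each round hides the carryover.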